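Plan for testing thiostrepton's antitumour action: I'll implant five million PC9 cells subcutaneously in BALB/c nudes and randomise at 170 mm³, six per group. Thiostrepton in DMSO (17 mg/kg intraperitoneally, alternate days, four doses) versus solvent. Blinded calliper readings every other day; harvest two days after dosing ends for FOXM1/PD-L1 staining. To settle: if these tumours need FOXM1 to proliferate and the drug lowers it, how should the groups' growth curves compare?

I first wonder whether sick mice could simply grow smaller tumours. That would take substantial weight loss or reduced feeding, which seems unlikely from four doses at this fairly modest level for thiostrepton. Body weights and inspection at harvest would reveal toxicity on that scale.

Next I consider the solvent and handling. DMSO irritates the peritoneum, but equal small volumes expose both groups alike, as do the injections and callipers. Thiostrepton dissolves poorly in water, so some may precipitate in the abdomen. That could limit exposure, but the question assumes enough arrives to lower FOXM1, and the staining will check this.

Thiostrepton also inhibits the proteasome and kills Gram-positive bacteria. A gut flora effect large enough to drive this short experiment in athymic mice seems unlikely. Proteasome inhibition could contribute, which limits attribution to FOXM1 alone, but it should push growth in the same direction.

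I therefore expect the curves to start together at 170 mm³ and separate over the dosing week, with treated tumours growing more slowly and ending smaller, with weaker FOXM1 staining. Slowing is likelier than regression. With mature T cells largely absent, any fall in PD-L1 should contribute little to the gap.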